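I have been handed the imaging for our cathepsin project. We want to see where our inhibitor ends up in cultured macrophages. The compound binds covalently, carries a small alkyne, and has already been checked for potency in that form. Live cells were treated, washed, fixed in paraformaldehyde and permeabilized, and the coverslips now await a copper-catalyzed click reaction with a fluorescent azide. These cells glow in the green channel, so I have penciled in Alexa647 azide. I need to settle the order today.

These images arise in two separate steps. The inhibitor first finds its enzyme and bonds to it in the living cell, and the click reaction later marks wherever the alkyne remains.

Could my choice of color change the binding? It could if I were staining with a ready-made conjugate. A dye roughly as big as the inhibitor becomes part of what the enzyme must accommodate, even when the linker faces solvent. Alexa647 can cost such a probe much of its affinity and leave fixed cells blank. In that case I would start with a sulfonated rhodamine and measure the conjugate's potency.

On my coverslips, though, binding finished before any dye was present, and the covalent bond holds the inhibitor in place. I can choose for low background, so I will order Alexa647 azide.

I will run our usual click protocol and wash thoroughly. Vehicle-treated cells given the same reaction will reveal nonspecific dye sticking, and cells pretreated with the alkyne-free inhibitor will show whether labeling can be competed away. All will be imaged at the same settings.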